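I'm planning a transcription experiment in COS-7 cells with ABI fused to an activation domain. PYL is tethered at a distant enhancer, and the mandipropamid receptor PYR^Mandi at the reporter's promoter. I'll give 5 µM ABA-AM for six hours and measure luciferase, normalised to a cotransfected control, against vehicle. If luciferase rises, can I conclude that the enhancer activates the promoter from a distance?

Best answer. Uneven transfection is the usual objection, but your normalisation handles that.

I'd look instead at your reliance on a modified protein doing nothing. Modifications often leave a fraction of the original function, and a sensitive output can make that fraction look substantial. Fly geneticists meet this with a supposed null of the receptor Draper: it still makes some protein, probably enough to prune neurons, so a second receptor gets undeserved credit.

Your PYR^Mandi was built from an abscisic acid receptor and sits right at the promoter. A little activator landing there could accumulate plenty of luciferase, and you would credit the enhancer.

So no, you can't conclude that yet. At 5 µM, ABA-AM induces weak PYR^Mandi–ABI binding even when PYL is present, although mandipropamid doesn't detectably activate PYL. Titrate downward and try 200 nM, where unwanted binding is under 10%. Because even that might drive a reporter, also test cells with PYR^Mandi omitted, at your highest dose. Real enhancer action should survive the omission.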